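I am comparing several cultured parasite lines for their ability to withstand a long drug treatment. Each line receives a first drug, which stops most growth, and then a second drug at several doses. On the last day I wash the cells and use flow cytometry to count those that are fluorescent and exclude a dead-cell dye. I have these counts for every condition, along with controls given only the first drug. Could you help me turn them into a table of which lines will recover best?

Counts like yours arise whenever a cell keeps an intact membrane and some previously made fluorescent protein. An arrested cell can keep both and never divide again, while a few competent cells, too rare to count reliably, can refill a flask. Your counts could therefore rank the lines backwards, so build the table from regrowth.

1. Treat independent cultures for every line, dose and schedule, including the first-drug-only controls.
2. Wash them, recording absolute stained-cell counts, since ratios to controls hide baseline differences.
3. Keep them in drug-free medium and inspect weekly for multiplying cells until a deadline chosen in advance, such as three weeks.
4. Calculate p = cultures regrown / cultures followed for each condition, with an exact binomial interval.
5. Confirm that the controls regrow and that positive cultures survive passage.

Rank the lines by p, treating differences based on a few cultures as tentative. Keep the negative flasks for several more weeks, and describe them as showing no regrowth by a stated day. Staining agrees with recovery for some drugs, but you need this check to learn which.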